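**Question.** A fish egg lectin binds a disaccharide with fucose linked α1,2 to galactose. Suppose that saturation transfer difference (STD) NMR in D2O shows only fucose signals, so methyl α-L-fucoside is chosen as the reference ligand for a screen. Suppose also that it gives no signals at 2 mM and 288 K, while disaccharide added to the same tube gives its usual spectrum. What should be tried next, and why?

**Model answer.** Inactive protein is the obvious worry, but the disaccharide's response in the same tube excludes it.

More telling is that part of a system was judged unnecessary because it produced no signal. When detection requires something that function does not, real effects go unrecorded. Worm egg-laying neurons, for example, can pass inspection for broken axons while working badly. Their dysfunction tracks kinks of unknown origin, which that inspection never scores.

STD requires nonexchangeable ligand protons within about 5 Å of protein protons, and these must be resolved to be assigned. Galactose could contribute through hydroxyl groups, or near protons in a crowded region, and escape notice. The map would then understate the motif, leaving the screen with a reference that barely binds. Losing just 1.4 kcal/mol weakens affinity about tenfold.

Signals from the terminal sugar alone do not demonstrate that it is enough. With sialyllactose, a silent neighbour can account for about 30% of the contact surface, though that explanation remains to be tested here. Compare the disaccharide, the fucoside and a linkage isomer, such as α1,6, in separate matched samples with 25–50 µM protein, 2 mM ligand and 2 s saturation. If only the parent binds, galactose and its linkage probably matter. If both disaccharides bind, suspect extra contacts that tolerate either linkage. Confirm by competition or an affinity measurement, and meanwhile use the parent as the reference.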